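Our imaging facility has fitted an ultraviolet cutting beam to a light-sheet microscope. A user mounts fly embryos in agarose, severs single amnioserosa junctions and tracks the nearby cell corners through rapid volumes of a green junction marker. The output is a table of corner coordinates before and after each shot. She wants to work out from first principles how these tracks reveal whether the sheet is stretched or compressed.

These tracks arise when the beam destroys a small volume of material and the surroundings move in response. Releasing tension lets corners retreat, while removing support under compression lets them advance. Attributing either response to the junction assumes that we know what was destroyed.

1. Start with the anatomy. Amnioserosa cells are thin and overlapping, with nuclei often reaching beneath junctions. Nuclear hits are associated with retreat, which mimics tension. A thin imaging sheet does nothing to confine the cutting beam's damage.
2. It follows that coordinates alone are ambiguous. Record histone-RFP alongside the junction marker. Earlier outward tracks without a nuclear channel must remain unexplained.
3. Derive the targeting rule, which matters most. If pilot shots cause damage out to a distance r, choose sites with no nucleus underneath and none within r, counting neighbouring cells. Check this in a volume taken just before firing.
4. Verify the outcome. Image the nuclei again, score damage without seeing the tracks, and report hits separately.
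5. Convert tracks to direction. Let p be a corner's position one second before cutting, q its position five seconds after, and c the cut. With v = q−p, cos θ = v·(c−p)/(|v||c−p|). Positive values mean inward movement. Discard displacements within tracking noise, then report speeds and the inward fraction per embryo.
6. Calibrate the reading. Over the same interval, uncut tissue should be almost still, and a tissue known to be tensed should recoil outward.
7. Test the exceptions. The nuclear link is a correlation of unknown mechanism, so fire both over and away from nuclei and tabulate direction against hits. Only retreat with intact nuclei is a reason to consider local tension.
8. Limit the conclusion. Ablated cells can lose their microtubules within a minute, so advance may reflect loss of support across whole cells. Leakage and wound contraction are also possible. Strengthen the case for compression by comparing straight, curved and tricellular junctions and seeking bulges in live cross sections.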